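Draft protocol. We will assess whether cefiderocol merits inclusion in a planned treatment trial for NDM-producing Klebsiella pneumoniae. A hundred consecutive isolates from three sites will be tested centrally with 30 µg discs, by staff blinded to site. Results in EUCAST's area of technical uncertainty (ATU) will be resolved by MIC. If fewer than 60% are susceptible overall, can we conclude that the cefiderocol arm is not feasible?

Comments. The decision rests on a stand-in measurement that is verified over only part of its range. Where borderline samples are common and the medium influences the signal, misclassification can extend well beyond that part and survive into the total.

Here the unverified small zones all count against cefiderocol. In NDM producers many can be false, probably owing to near-breakpoint MICs, disc brand and agar effects on iron-dependent uptake. Your percentage would be a provisional lower estimate, and you might cancel a viable arm.

Resistance cannot be assumed below the ATU, so amend the protocol as follows.

1. Accept only susceptible zones outside the ATU as final.
2. Test every other isolate by iron-depleted broth microdilution, scoring ≤2 mg/L as susceptible, subject to the current table.
3. Have a reference laboratory check some discordant isolates.
4. Divide the clearly disc-susceptible and MIC-susceptible isolates together by all hundred, without borrowing a correction factor, and apply the 60% rule to that figure.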